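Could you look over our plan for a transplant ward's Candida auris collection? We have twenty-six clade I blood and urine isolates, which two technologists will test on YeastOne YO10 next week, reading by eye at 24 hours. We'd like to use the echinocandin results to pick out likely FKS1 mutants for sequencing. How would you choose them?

Choose mainly by anidulafungin and micafungin. Read both by color for all twenty-six, and shortlist anything above 0.25 mg/L for either drug.

Caspofungin color would pad your list, since mutants and around one in three clade I wild types alike can leave that row completely pink. In those rows, have your technologists find the first well with about half the drug-free control's growth, and note that they used this off-label endpoint. These steps aren't proven across laboratories, so try them blind on known wild types and mutants. Then sequence the shortlist and any conflicting isolates.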